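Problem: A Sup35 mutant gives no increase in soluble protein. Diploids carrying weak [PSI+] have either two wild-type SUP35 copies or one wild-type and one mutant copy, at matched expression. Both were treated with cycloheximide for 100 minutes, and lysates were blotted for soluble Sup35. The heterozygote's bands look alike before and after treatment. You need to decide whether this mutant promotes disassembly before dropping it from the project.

The usual test demands a rise in soluble protein, but it overlooks the monomer that aggregates keep capturing after translation stops. In weak [PSI+], the soluble pool normally falls, so flat bands can conceal substantial release.

Calculate R = soluble after / soluble before for at least five cultures per strain, and compare the heterozygote's R with the wild-type R. Repeat with 3 mM guanidine hydrochloride added to inhibit Hsp104. Call the mutant positive if its R is significantly higher than wild type's and guanidine significantly lowers it, restoring the decline. R need never exceed 1.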